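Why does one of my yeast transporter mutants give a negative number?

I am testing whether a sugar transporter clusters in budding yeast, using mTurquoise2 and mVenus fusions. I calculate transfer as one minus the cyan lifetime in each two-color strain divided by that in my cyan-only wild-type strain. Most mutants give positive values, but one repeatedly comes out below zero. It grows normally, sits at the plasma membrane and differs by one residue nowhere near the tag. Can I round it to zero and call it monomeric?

No. Transfer shortens the donor lifetime, so a reproducibly negative efficiency suggests the wrong reference. Your mutant may have a longer lifetime before any acceptor is present. Distant substitutions can bring shifts comparable to the quenching you are measuring, even in a fully functional protein. Their cause and prevalence are unsettled, so test your fusion directly.

Make a cyan-only strain for each mutant, including those with positive values. A shortened baseline inflates FRET, and a modestly lengthened one reduces it, without either producing a telltale minus sign.

Image each new strain beside its two-color partner in every session, with the same settings and membrane regions. Extract amplitude-weighted lifetimes and recalculate:

E = 1 − τ(that mutant, two colors)/τ(that mutant, cyan only).

If a cyan-only value stands apart beyond replicate variation, confirm the construct and take an emission spectrum. Should the spectrum have moved, revisit your crosstalk, detection corrections and Förster radius.

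Finally, compare with a non-interacting membrane pair at similar expression, and get independent evidence, such as co-immunoprecipitation, before calling anything monomeric.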